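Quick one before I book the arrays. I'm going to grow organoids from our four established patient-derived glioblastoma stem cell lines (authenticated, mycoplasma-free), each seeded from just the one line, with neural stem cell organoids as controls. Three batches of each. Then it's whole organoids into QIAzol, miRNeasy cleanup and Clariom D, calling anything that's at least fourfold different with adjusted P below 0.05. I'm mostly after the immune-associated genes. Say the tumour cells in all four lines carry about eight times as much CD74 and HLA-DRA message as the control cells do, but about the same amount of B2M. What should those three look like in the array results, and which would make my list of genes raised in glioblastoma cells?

Lysing a whole organoid gives you RNA averaged over every cell in it, and the array reports each transcript's relative abundance on a log2 scale. In a piece of tumour, CD74 and HLA-DRA could easily come from macrophages or microglia. Your organoids are each grown from one established line, though, so there are no immune cells to contribute, and the signal belongs to the tumour cells themselves.

An eightfold difference is 3 log2 units, and your cutoff is 2. Arrays tend to compress fold changes, particularly if the control signal is near background, so you may measure somewhat less than eightfold, but you have a twofold margin. With the same increase in all four lines and three batches of each, an effect that large should also survive multiple-testing correction, given ordinary batch variation.

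So CD74 and HLA-DRA should both be clearly higher in the glioblastoma organoids, by roughly 3 log2 units or a little less, and consistently so across the lines. B2M should give a strong signal in both groups, with a log2 difference near zero. Expect CD74 and HLA-DRA to make your list of genes raised in glioblastoma cells, and B2M to stay off it.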